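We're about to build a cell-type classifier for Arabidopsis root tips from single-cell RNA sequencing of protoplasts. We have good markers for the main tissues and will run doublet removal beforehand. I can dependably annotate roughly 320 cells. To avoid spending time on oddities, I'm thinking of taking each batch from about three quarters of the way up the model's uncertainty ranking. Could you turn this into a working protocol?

Move your selection to the top of the ranking. Taking cells three quarters of the way up consistently produces a worse classifier than random picks, so your present rule would cost you accuracy for the same effort.

Run the doublet removal as planned. Then center and scale the log expression and retain the first 20 principal components. To begin the training set, cycle through your expected root types, each time labeling the unchosen protoplast with the highest average expression of that type's markers, until you have 20.

Fit a random forest and score every unlabeled cell by the entropy of its class probabilities. Label the top 10, refit and score again. An odd profile stays in the batch unless other evidence confirms that it is a doublet or debris.

With clean data and a budget like yours, this protocol consistently does better than random labeling, though the marker-chosen cells may account for part of the improvement. Schedule 30 rounds after the initial set, always taking the most uncertain cells, to reach your 320.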